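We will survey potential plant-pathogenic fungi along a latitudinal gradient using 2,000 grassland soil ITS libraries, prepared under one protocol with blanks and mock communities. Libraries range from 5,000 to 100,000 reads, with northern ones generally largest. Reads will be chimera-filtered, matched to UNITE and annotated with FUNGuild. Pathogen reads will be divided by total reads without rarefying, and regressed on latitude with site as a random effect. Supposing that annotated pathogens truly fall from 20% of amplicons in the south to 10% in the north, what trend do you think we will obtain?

My first thought is that depth tracks latitude here, so I need to check whether skipping rarefaction could manufacture or hide a trend. If pathogens make up 20% of a library's amplicons, I expect about 1,000 pathogen reads out of 5,000, or 20,000 out of 100,000. The expected fraction is the same. Deeper libraries reveal more rare taxa, which would matter for richness, but those taxa contribute to a pooled read fraction only in proportion to their abundance. Rarefying would give me the same expected value with more noise.

Depth does affect precision. At 5,000 reads and a true fraction of 20%, the counting error is roughly 0.6 percentage points, against about 0.1 for a 10% fraction at 100,000 reads. Both are small beside a ten-point decline, and unequal precision doesn't itself bias the slope.

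I also wonder whether the smaller southern libraries could carry proportionally more contamination. To erase the trend, though, pathogen-free contaminants would have to supply about half their reads. That is implausible for ordinary grassland soil extracts, and the blanks should expose anything approaching it.

So I expect you to recover a clear northward decline, from about 20% to about 10%, which is a halving, or a log-odds change of roughly −0.8 across the gradient. Dividing by total reads without rarefying is appropriate, and I would report the result as the share of ITS amplicons assigned to potential pathogens.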